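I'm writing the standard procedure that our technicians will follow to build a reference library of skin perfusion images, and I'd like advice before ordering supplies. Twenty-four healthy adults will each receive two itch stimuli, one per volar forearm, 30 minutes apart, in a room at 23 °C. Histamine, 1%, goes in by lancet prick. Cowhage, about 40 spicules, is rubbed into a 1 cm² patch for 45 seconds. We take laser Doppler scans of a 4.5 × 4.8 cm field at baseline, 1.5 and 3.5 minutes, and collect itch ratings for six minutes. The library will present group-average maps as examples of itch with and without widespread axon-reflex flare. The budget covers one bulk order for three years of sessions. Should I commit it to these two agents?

We need both agents to itch, but only one to produce a widespread flare, so let's check the physiology first. Histamine excites mechanically insensitive C fibers whose branches release vasodilator peptides over centimeters of skin. Cowhage delivers a protease, mucunain, which acts mainly through mechanically sensitive fibers and typically causes clear itch with little spreading flare. That is the contrast we want.

Could the application blur it? Rubbing for 45 seconds and inserting spicules can raise perfusion locally, and laser Doppler may detect that even when we see no redness. But the patch is 1 cm² in a field of about 22 cm², and our label is about widespread flare. A small central spot would leave that label true. An occasional stronger responder is also unlikely to turn an average of 24 people into a histamine-like map.

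Next we should ask whether the scans could miss the difference. Histamine flare develops within the first few minutes, so it should be well established by 3.5 minutes even if it is still growing. A large flare might reach the edge of the field, which would matter if we were measuring its full area, but it would still plainly illustrate spread. Six minutes of ratings covers the usual peak for both agents and will show whether the quiet cowhage maps really accompanied itch.

Carryover is unlikely to matter either. The flare is a local reflex, we use opposite arms, and 30 minutes allows most of the first itch to fade. A steady 23 °C room and baseline scans take care of ordinary differences in resting perfusion.

That leaves the purchase itself. Cowhage is a natural product whose potency varies between lots, and we would be relying on one lot for three years. Nothing here suggests that it will be weak, but a poor lot would be expensive to discover after the budget is spent.

I am confident in the pairing, so we should commit to histamine and cowhage. Before paying, we should try a sample of the actual cowhage lot on a few volunteers to confirm that it itches, and confirm that both products have a storage life covering the three years.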